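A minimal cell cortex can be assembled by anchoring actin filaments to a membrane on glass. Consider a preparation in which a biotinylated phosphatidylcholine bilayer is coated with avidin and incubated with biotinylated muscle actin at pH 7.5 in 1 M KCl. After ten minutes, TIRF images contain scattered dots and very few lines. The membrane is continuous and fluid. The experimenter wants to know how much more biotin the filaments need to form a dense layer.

Blaming a shortage of biotin would condemn filaments that may be perfectly good. The likelier fault is the buffer. Avidin, with a pI near 10, attracts negatively charged actin and so brings its biotin within reach. Molar salt, often chosen to suppress nonspecific sticking, screens this attraction and can prevent capture almost entirely. Extra biotin does not restore the attraction.

Begin by matching salt to linker. Load onto avidin at 50 mM KCl, where coverage develops within minutes. Load onto native streptavidin, which is acidic and repels actin, at 0.5–1 M. Neutravidin accepts either 50 mM or 1 M and is preferred when high salt or low background is essential.

Prepare the membrane with about 0.1 mol% biotin-PEG lipid, saturate it with linker, and wash. Stabilise the filaments with phalloidin, using one biotinylated monomer in six. With a cut tip, introduce enough for 10–100 nM actin in the chamber, as larger doses tend to deposit tangles. Leave each addition for about ten minutes. Once density stops rising, typically after two to five additions, wash with five to ten chamber volumes at the loading salt concentration.

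Inspect the layer in both TIRF and widefield. Attached filaments form motionless lines, whereas a TIRF dot may belong to a filament waving from a single anchor. Hovering above open membrane calls for less salt with avidin and more with streptavidin. Above a crowded membrane, it indicates saturation.

Specificity requires its own test. Load unbiotinylated filaments in parallel, and change to neutravidin if many remain. Verify retention in the imaging buffer as well.

The support for these pairings is mainly qualitative, concerns the two salt extremes, and lacks specificity controls. For intermediate salt, another pH or charged lipids, examine a short salt series with biotin-blocked controls.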